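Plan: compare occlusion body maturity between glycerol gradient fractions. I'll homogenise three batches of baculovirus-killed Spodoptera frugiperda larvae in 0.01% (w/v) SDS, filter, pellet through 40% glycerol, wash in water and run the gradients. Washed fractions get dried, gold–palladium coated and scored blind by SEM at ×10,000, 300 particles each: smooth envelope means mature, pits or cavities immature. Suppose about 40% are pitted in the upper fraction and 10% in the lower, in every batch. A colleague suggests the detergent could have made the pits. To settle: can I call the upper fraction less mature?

I need to ask what could both pit an occlusion body and leave four times as many pitted ones in the upper fraction. SDS can attack the envelope and polyhedrin matrix, particularly when concentrated, hot or alkaline. But 0.01% is about 0.35 mM, far below its critical micelle concentration in water of roughly 8 mM, and much of it will bind larval protein and lipid. Occlusion bodies routinely tolerate ten times that concentration during purification.

The exposure also comes before fractionation, so both fractions share it. To create the difference, SDS would have to erode mature bodies enough to change their sedimentation, or selectively attack those that later stay high. The first is implausible at this dose. The second would most likely reflect an incomplete envelope, which is itself the immaturity I am scoring. Alkaline gut contents could etch particles in the homogenate, but they are diluted and buffered by the rest of the cadaver, and substantial attack should leave swollen or partly dissolved bodies as well as discrete cavities.

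The remaining steps look harmless. Filtering and pelleting may change which particles I recover, but do so before the split. Glycerol preserves occlusion bodies, although a residual film could hide pits, especially in the lower fraction. It would have to conceal three-quarters of them there, which is unlikely after washing out something so water-soluble. Drying and coating are shared, and a metal layer of roughly 10–20 nm will neither create nor fill virion-sized cavities.

So yes, I can call the upper fraction less mature by surface morphology: about 40% of its particles look immature, against 10% in the lower, in all three batches. It is enriched in immature bodies, although most of its particles still look mature. A water-only extraction could reassure my colleague, but I would not make the conclusion wait for it.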